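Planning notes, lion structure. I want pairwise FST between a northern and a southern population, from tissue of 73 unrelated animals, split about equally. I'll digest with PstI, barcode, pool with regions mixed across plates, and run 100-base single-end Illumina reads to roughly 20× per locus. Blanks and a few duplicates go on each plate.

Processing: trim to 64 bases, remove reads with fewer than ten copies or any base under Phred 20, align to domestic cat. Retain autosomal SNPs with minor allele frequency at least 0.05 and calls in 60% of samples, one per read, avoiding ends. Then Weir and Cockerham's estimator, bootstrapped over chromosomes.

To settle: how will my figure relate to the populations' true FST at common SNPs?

Let's imagine our FST comes out wrong despite clean blanks and matching duplicates. We would need an error that repeats faithfully, so could recurrent miscalls be posing as SNPs? Each locus gets roughly 1,500 reads across all animals. At a rough error rate of 0.1%, a particular wrong base appears about once or less, against a threshold of ten copies, which I take to be counted across the pooled data. It must then reach 5% frequency, meaning about eight heterozygotes in a fully called sample. Random errors will almost never manage that. A few systematic errors or collapsed paralogues will, but lowering FST by a tenth would take something like a tenth of our markers, which is unlikely.

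Duplicates would also miss a mutated PstI site, which hides the same allele every time. With lion diversity at roughly one difference per thousand bases, though, only around a percent of loci should be affected, too few to shift the average much.

So we should land close to the true FST for common autosomal SNPs, with no substantial bias either way. We combine loci by summing the variance components before taking their ratio, and the chromosome bootstrap gives a reasonable measure of the remaining uncertainty.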